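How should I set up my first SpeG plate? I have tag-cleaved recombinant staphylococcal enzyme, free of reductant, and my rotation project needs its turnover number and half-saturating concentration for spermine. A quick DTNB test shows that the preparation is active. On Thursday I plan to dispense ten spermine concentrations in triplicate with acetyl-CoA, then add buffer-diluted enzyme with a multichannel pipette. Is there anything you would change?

Keep spermine with the enzyme through every dilution, pre-incubate at each test concentration, and start with acetyl-CoA. Spermine also binds between SpeG subunits and may prime the enzyme. Your plan could understate catalytic efficiency roughly a thousandfold and make the curve sigmoidal.

Using 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100, dilute SpeG to 100 µg/mL with 4 mM spermine, then to 40 nM monomer with 0.4 mM spermine. Dilute this twentyfold into twice each final spermine concentration, counting the 10 µM final carryover. Pre-incubate 50 µL portions, extending the wait until rates stop changing, and add 50 µL of 2 mM acetyl-CoA. Quench with guanidine within five minutes at 22°C, aiming for about 10% consumption, and develop with DTNB.

Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ) against spermine concentration S, and compare with n = 1. Expect a hyperbola with K in the tens of micromolar. Pre-incubation may not explain the entire gain, so run your original order alongside under identical conditions, and report the order used.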